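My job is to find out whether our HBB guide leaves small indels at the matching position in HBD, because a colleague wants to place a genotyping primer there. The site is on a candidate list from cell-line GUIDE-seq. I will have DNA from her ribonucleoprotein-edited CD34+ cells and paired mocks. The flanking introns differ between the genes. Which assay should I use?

Confusing two such similar genes is the standard worry, but primers in the divergent introns will separate them. I also notice that the candidate comes from a proxy, and proxies can leave things off a list. A cell-line screen may omit sites that are edited in primary cells, so testing its hits alone can flatter a guide.

For an omission to mislead me, though, my conclusion would have to extend to places that I hadn't tested. Her primer concerns one locus, which I can read in her own cells. Edits elsewhere may well exist, and cannot change that reading.

I will deep-sequence a single HBD amplicon from edited and mock DNA, and give her the indel frequency and detection limit.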